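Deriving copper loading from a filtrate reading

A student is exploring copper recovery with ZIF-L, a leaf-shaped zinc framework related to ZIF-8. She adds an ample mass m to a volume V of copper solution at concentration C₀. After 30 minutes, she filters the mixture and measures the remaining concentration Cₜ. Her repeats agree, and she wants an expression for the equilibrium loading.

Her solid may transform in this solution, yet she sampled at only one time. Conservation of copper gives mq = V(C₀ − Cₜ), so loading is q = V(C₀ − Cₜ)/m. Hence dq/dt = −(V/m)dCₜ/dt: if transformation frees copper, loading falls, however ample m is. Early loading is therefore no lower bound.

ZIF-8 can finish roughly 20–25% below its half-hour loading, though laboratories disagree. Check ZIF-L by sampling closely for two hours, then at 6 and 24 hours. Substitute the concentration at which several successive late readings agree.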